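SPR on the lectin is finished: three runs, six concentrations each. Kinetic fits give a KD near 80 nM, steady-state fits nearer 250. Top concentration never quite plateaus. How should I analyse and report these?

I would report the kinetic KD of about 80 nM as provisional and disclose the steady-state estimate alongside it. If the top injection has not levelled off, the lower ones are further from equilibrium, which biases the steady-state KD upwards. If instead the injections flatten but response against concentration never saturates, Rmax and KD are poorly constrained.

- Double-reference the data and fit each run globally to a 1:1 model. Report ka, kd and KD as mean and SD across the three runs.
- Simulate your injections from those constants and fit the endpoints as steady-state data. Getting about 250 nM would show that short contact time explains the gap.
- Inspect residuals and compare fitted with theoretical Rmax. Continued creep above that value suggests nonspecific binding or aggregation, so check whether omitting the top concentration changes the result.
- Look for biphasic dissociation. A multivalent lectin binding immobilised glycans shows avidity and rebinding, so call the KD apparent rather than adding fit parameters.

Show sensorgrams with fits and residuals, and state orientation, surface density, concentrations, contact time, buffer and temperature. Do not average the two estimates.

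If a conclusion depends on the threefold difference, repeat on a lower-density surface with longer injections up to about 2.5 µM, or immobilise the lectin and inject a monovalent ligand.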